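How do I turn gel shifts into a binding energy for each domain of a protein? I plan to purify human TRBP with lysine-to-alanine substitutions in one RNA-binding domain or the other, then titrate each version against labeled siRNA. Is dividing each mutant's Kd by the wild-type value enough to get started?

Find out what each complex contains first. These TRBP mutants bind more weakly, yet give one slower band, because their complexes gather extra protein as its concentration rises. Your ratio could therefore compare different reactions.

Run mutants and wild type over Superdex 200 in 150 mM NaCl, using 300 nM siRNA with 330, 650 and 1,300 nM protein, plus each component alone. Use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only for steps of equal stoichiometry. For a larger or growing complex, give the apparent Kd and size, and assign no domain energy.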